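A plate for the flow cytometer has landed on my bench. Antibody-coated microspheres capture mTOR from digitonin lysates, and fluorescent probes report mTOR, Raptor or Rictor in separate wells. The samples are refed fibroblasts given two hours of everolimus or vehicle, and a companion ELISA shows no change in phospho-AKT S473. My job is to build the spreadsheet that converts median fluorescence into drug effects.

Rictor looks like a handy reference, but these beads still measure associations that outlast lysis. Everolimus can lower Rictor along with Raptor this quickly, even with a flat AKT ELISA. Dividing one partner by the other could hide both losses.

I will subtract background, divide each partner by captured mTOR, and express that relative to matched vehicle, expecting both to drop. Since native probes can also lose signal through epitope masking, I will check with a denaturing IP-Western. A confirmed decrease will mean less recoverable association under our conditions, without proving separation inside cells.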